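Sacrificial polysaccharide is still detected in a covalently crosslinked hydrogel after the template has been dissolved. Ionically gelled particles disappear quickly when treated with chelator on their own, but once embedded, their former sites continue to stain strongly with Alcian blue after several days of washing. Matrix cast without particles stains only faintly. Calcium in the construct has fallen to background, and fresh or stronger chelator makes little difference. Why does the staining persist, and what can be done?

The polysaccharide is most likely still there as free chains trapped in the matrix. A chelator removes the ionic crosslinks but does not shorten the polymer. Loose particles can disperse into the bath, whereas embedded chains must cross a covalent mesh that may be much smaller than they are. Background calcium shows that chelation is complete, and Alcian blue stains the polyanion whether or not it is gelled.

Cut a spare sample through the particle sites, wash it overnight, then stain it beside particle-free matrix. The result helps separate three causes:

- If opened cavities clear but buried ones stain, the chains are simply confined. Digest them, or pack the next particles until they touch, at roughly 60 to 70% by volume, to create exit channels.
- If opened sites contain stained solid gel, precursor entered the particles and crosslinked there. Shorten the time between mixing and curing, or use a larger precursor.
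- If only a rim remains, the polymer may be entangled in or bound to the wall. Washing with 0.5 to 1 M sodium chloride helps with electrostatic binding to a cationic matrix, but covalent attachment needs digestion or different chemistry.

For existing constructs, try a specific enzyme first. If the template is alginate, rinse out the chelator and use alginate lyase at about 1 to 10 U/mL in neutral buffered saline at 37 °C for one to three days, then wash well. Check a central section, because a tight mesh can exclude the enzyme too. Periodate penetrates more easily, but is only suitable for cell-free constructs and can damage polysaccharide or protein matrices.

For future batches, combine connected pores with a lower molecular weight template and thinner samples. With alginate, even a low-viscosity grade can be too long to escape. To shorten it before making particles, stir a covered 20 mg/mL solution at 80 °C for three days, dialyze against water at a 3.5 kDa cutoff and freeze-dry. This can let it wash out of thin GelMA gels, but results vary and other matrices may differ, so check the center of a pilot beside one made with untreated alginate. If that fails, packed gelatin particles melted out at 37 °C are a good fallback. Confirm removal with a labeled template or an assay of the digested construct, and check that the treatment has not changed the stiffness.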